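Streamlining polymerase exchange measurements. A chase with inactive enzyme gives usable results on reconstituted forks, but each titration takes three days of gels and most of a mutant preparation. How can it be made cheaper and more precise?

I would keep the chase but read it out in a 384-well plate, following synthesis by fluorescence. Use 5 to 10 µl rolling-circle reactions from one master mix, quench with EDTA at four or five times, and add PicoGreen afterwards so it cannot disturb the fork. This reports double-stranded product, so for leading-strand synthesis alone, use a molecular beacon against the tail. A titration should then take an afternoon.

Choose six mutant concentrations in threefold steps around your known midpoint, in triplicate, holding active polymerase constant. Include a buffer chase, a blank without dNTPs, and both enzymes premixed before assembly. Fit all the time courses together for better precision, and check one titration against a gel. The result is an apparent exchange rate, since inhibition can also reflect the mutant blocking free primers or replacing polymerase that has already left. Extra polymerase may also stabilise some helicases, masking exchange. To check, include forks cleared of free polymerase on that gel, chased with buffer or matched active or inactive enzyme. Similar lengthening with both enzymes suggests stabilisation.

To save protein, pipette small volumes from concentrated stocks into low-binding plates, keep glycerol constant, and freeze single-use aliquots. Leftover dilutions can consume more than the reactions do. For routine comparisons, two concentrations may suffice once you know the curve.

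If too few forks fire to give a signal above the template, or you need to distinguish the strands, keep the gels but use a fluorescent primer for the leading strand and scan them wet, which eliminates drying and exposure.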